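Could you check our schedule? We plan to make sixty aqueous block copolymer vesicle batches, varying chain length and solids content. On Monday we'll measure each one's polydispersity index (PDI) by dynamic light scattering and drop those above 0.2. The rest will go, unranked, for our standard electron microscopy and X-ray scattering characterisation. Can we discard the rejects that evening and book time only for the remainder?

You are sorting samples with an indirect score that favours strong scatterers. Such a score can conceal faint members of a population, which is probably why a low PDI sometimes flatters a mixed vesicle batch. Trouble follows when someone takes a value under 0.1 as proof of uniformity, or prefers 0.08 to 0.13 on that evidence alone.

Your Monday decision involves neither step. PDI does follow the broad trend in these dispersions, and values above 0.2 are reasonable grounds for rejecting a batch as broad or aggregated. Passing earns a sample nothing more than full characterisation.

This is the coarse screening that light scattering does well. Keep your cutoff, discard the rejects on Monday evening, and book instrument time for the number that remain.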